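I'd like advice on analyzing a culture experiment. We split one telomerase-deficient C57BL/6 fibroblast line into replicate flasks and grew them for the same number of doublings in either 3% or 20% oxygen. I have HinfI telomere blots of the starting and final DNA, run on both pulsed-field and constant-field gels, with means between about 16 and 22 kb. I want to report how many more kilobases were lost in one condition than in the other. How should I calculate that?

Use the ordinary mean fragment lengths and take their differences. Mouse HinfI fragments include roughly 10 kb of subtelomeric DNA, which matters when you need absolute repeat lengths or a comparison with human cells. In those cases, you would regress mean length on telomeric signal across equally loaded lanes and subtract the intercept. Your flasks all come from one line and you want a difference in kilobases, so the shared offset cancels and no calibration is needed.

Subtract background from each lane, convert position to length using the ladder, and calculate M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the intensity at length Lᵢ. For each flask, subtract the final mean from the starting mean measured on the same gel. Use the constant-field blot to check for small fragments that the pulsed-field run may have missed.

Then report the difference in average loss between the oxygen conditions, with a confidence interval based on the replicate flasks. Label the underlying values as mean terminal restriction fragment lengths, and give the loss in kilobases as you planned.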